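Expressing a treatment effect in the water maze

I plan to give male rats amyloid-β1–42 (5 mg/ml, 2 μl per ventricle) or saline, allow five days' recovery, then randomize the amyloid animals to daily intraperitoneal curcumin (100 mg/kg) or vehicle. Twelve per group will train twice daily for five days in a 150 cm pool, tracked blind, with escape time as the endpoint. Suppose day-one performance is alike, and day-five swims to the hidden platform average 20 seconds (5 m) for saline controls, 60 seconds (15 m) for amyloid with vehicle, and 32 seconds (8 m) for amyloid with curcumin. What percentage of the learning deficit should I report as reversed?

Report that curcumin reversed 70% of the amyloid-induced deficit in day-five escape time.

The deficit is the gap between the amyloid-vehicle and saline groups, which is 60 − 20 = 40 seconds. Curcumin recovered 60 − 32 = 28 seconds of that, and 28/40 is 70%. The treated rats remain 12 seconds slower than controls, so the recovery is partial.

Escape time could mislead if amyloid slowed swimming and curcumin simply restored speed, but your distances rule that out. All three groups swim at 0.25 m/s (5 m in 20 seconds, 15 m in 60 and 8 m in 32), and path length gives the same result, (15 − 8)/(15 − 5) = 70%. The treated rats are taking shorter routes to the platform. Similar day-one performance also supports a difference that emerged with training.

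Give the three group means alongside the percentage, with a 95% confidence interval obtained by resampling rats within each group, since the animal is your experimental unit.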